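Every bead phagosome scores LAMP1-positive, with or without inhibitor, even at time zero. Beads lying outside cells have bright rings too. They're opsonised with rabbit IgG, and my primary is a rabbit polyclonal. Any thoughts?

Your anti-rabbit secondary is almost certainly binding the rabbit IgG on the beads. That would give every bead a ring regardless of LAMP1, including those outside cells and at time zero, so these images can't tell you whether the inhibitor works. To confirm it, stain opsonised beads with secondary alone, alongside some given no antibodies. Rings only with the secondary settle it. Signal without antibodies would mean bead autofluorescence, which usually fills the bead and is often weaker in far-red.

The easiest fix is a LAMP1 primary from another species, such as rat 1D4B for mouse cells or mouse H4A3 for human cells. Use a secondary that is highly cross-adsorbed against rabbit IgG, and check it on beads alone before repeating the experiment.

If you need to keep your polyclonal, label it directly with a fluorophore and omit the secondary, which requires antibody free of BSA and Tris for most labelling chemistries. Alternatively, opsonise with human IgG and use an anti-rabbit secondary adsorbed against human, then recheck uptake because you've changed the ligand. Extra BSA or serum block won't cure this, since the secondary is binding its intended target.

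You can also put the rabbit coating to use. After paraformaldehyde fixation but before permeabilising, stain with anti-rabbit in a spare colour to mark beads that are still exposed. Then wash, permeabilise and stain with the rat or mouse LAMP1 antibody, scoring only cell-associated beads without the outside label. This also stops an inhibitor that reduces uptake from looking like one that blocks maturation.

For the repeat, spin the beads onto chilled cells at about 300 g for two minutes, wash, warm to 37°C and fix at 0, 15, 30 and 60 minutes. Outside beads should now be dark in the LAMP1 channel, and control phagosomes should go from largely negative early on to mostly positive by an hour. Include the intermediate times when comparing inhibitor, as a delay shows best there.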